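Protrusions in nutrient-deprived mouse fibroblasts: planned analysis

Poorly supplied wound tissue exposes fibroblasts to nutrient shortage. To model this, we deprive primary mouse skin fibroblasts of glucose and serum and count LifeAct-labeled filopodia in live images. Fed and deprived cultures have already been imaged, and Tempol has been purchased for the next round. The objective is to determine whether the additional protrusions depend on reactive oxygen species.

Our conclusion will rest on removing and supplying H₂O₂. Tempol mimics superoxide dismutase, so it could generate the signal we meant to eliminate. Similar chemistry probably explains why propyl gallate boosts filopodia in starved U2OS cells. That evidence is slim and may not extend to Tempol or fibroblasts, so we will check directly.

1. We will titrate H₂O₂ in fed fibroblasts around 0.2 mM for two hours, seeking a nontoxic dose that induces filopodia.
2. We will verify that catalase, initially 60 µg/mL, blocks this effect.
3. Deprived cultures will receive vehicle, catalase, Tempol, or both agents. Controls will include heat-inactivated catalase, glucose add-back, and fed cells with Tempol.
4. We will record number and length separately. Each independent preparation's mean counts will yield the fraction inhibited, (deprived − deprived with catalase) / (deprived − fed).

Suppression by catalase together with induction by peroxide will support signaling through extracellular H₂O₂. Any Tempol enhancement that disappears with catalase will reinforce that reading. A lack of inhibition by Tempol will not establish oxidant independence, and a negative catalase result will leave intracellular sources unresolved.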